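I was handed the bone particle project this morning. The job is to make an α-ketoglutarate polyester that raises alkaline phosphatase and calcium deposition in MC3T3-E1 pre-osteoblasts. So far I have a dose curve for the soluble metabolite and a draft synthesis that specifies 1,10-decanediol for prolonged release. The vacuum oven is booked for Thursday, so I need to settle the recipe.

These cells will swallow the particles and receive one diol with every α-ketoglutarate, so I should choose whichever diol they tolerate. Decanediol risks suppressing differentiation and worsening macrophage inflammation. I'll use 1,8-octanediol, which favors differentiation and barely affects macrophage cytokines, stirring it 1:1 with α-ketoglutarate at 120 °C under vacuum for 36 hours.

Prolonged release is a poor guide anyway, since smaller, more hydrophilic particles tend to perform better. The evidence is limited, so my particles must beat untreated, diol-only and size-matched PLGA controls on both readouts.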